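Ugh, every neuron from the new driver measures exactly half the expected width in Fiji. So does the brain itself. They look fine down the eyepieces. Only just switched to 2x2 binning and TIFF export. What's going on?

Fiji is almost certainly using the unbinned pixel size. With 2x2 binning, each pixel covers twice the distance in x and y, so the old calibration makes everything measure exactly half as wide. Your flies and images are fine.

Open Image > Properties and compare the pixel width with an older unbinned image from the same objective. It should be twice as large. If it's the same, double the pixel width and height, leaving the voxel depth alone because binning doesn't change the z step. If the unit says pixels or inches, the export has lost the calibration, so enter it yourself: camera pixel size times two, divided by total magnification, including any camera adapter.

To see where it went wrong, open the original acquisition file through Bio-Formats. If that measures correctly, the export is responsible, and you can use native files or OME-TIFF. If it's also wrong, fix the calibration in the acquisition software. Restart Fiji first, in case a Global setting in Analyze > Set Scale is imposing the old value. A stage micrometer image will settle any doubt.

You don't need to reimage. Multiply existing xy lengths by two and areas and volumes by four, but recalculate 3D path lengths after recalibrating, and redo any scale bars.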